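A cloudy well with a bare coverslip in it is what heavy seeding of the mouth bacterium Porphyromonas gingivalis can produce. I read that a dilute inoculum can leave more biofilm attached after rinsing, although the evidence is thin and nobody knows why.

The fluorescent protein smURFP has a similar twist. Bacteria induced strongly to make it leave most chains without their pigment, probably because the pigment supply falls behind. Weaker induction fills a much larger share of the chains.

I see no common mechanism, only that the setting which looks safest can be past the best one.

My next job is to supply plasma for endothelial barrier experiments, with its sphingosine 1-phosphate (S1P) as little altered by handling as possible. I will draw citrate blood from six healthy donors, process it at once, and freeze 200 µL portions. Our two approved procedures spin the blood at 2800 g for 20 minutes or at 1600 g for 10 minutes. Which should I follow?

I am drawn to the first simply because it does more, which is also the attraction of a dense inoculum or full induction. But extra effort can go on disturbing a system after it has stopped helping.

For me the effort is spinning, and the counterpart of attached biofilm or pigmented protein is plasma without added cellular S1P. Spinning removes platelets, which store the lipid, but also packs red cells, which store it too and might release some. I could end up treating handling-derived S1P as the donor's own.

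What I need to remember is that citrate plasma can gain a little S1P after 20 minutes at 2000 g or above. I will start with 1600 g for 10 minutes and count the platelets left. Simply easing off may not suffice here, since that spin clears them poorly in some hands. If many remain, I will spin the separated plasma at 15,000 g for 10 minutes before freezing. Reports of the rise are inconsistent, so I will also assay split samples from both procedures before preparing the stock.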